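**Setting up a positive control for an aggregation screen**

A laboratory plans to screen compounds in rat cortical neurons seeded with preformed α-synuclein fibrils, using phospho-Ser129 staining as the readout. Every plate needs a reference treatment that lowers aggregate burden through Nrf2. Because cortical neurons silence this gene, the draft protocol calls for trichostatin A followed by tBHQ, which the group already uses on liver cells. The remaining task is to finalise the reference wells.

A reference activator must switch on Nrf2 without injuring neurons. Target induction alone cannot establish this. After de-repression, tBHQ can raise Nrf2 targets and still leave α-synuclein unchanged, possibly because the oxidative stress it imposes encourages aggregation.

Candidates should therefore be ranked by neuronal stress at matched Nrf2 activation. Prepare astrocytes and astrocyte-free neurons separately, and expose each for 8 hours to 5, 50 or 250 nM CDDO-TFEA, or to 1, 10 or 50 µM tBHQ. Plot neuronal Jun mRNA, which reports stress, against astrocytic Srxn1 mRNA, which reports activation in cells able to respond. Select a dose with strong Srxn1 induction, baseline Jun and normal neuronal survival at 24–48 hours. Nanomolar CDDO-TFEA usually meets these conditions, whereas tBHQ becomes harmful from about 10 µM.

Reference wells then receive 1 µM trichostatin A for 8 hours and the selected compound for 24 hours. With CDDO-TFEA, expect aggregate staining to fall by roughly half. That expectation comes from short treatments of embryonic mouse cultures, so verify both the dose window and the reduction in rat cells before screening.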